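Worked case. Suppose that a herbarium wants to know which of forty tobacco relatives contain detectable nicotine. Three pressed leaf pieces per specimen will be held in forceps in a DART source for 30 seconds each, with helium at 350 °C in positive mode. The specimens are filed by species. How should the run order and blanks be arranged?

Any run order assumes that a sample leaves when it is withdrawn. Fragile material in a hot jet may not, because pieces break away, settle downstream and keep contributing signal. Here, debris from a nicotine-rich leaf could credit the next species with an alkaloid that it lacks. Randomising would only scatter those errors, and blanks would only reveal them.

Settle the mounting first. Bare dried leaves can scorch and contaminate the inlet, a risk more often associated with powders. Put each 10 mg piece in the tip of a fresh cone, made by folding 7 cm filter paper in half twice, so that vapour escapes and debris stays inside. Clamp it with the tip on the gas axis, using a height stop. As paper can weaken minor ions, confirm in triplicate that a low-nicotine specimen exceeds a signal-to-noise ratio of 3. Then randomise, with an empty cone at the start and after every strong sample.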